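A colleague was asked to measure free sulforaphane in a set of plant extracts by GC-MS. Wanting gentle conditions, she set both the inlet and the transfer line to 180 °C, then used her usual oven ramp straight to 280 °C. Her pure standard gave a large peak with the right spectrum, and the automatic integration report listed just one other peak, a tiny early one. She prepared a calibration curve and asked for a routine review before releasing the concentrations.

The concentrations should wait, because the setting that most needs attention is the oven. Sulforaphane crosses the inlet and transfer line quickly but spends minutes in the column, where heat can convert it to 3-butenyl isothiocyanate (3-BITC). Product formed along the column emerges as a broad hump that an integration report can overlook.

She should first replace the ramp. On a 30 m × 0.25 mm × 0.25 µm 5%-phenyl column with helium at 1.5 mL/min, she should hold 60 °C for 1 minute, climb at 10 °C/min to 150 °C and stay there for 14 minutes, or longer if sulforaphane has not fully eluted. Only then should the oven rise at 20 °C/min to 280 °C for 10 minutes.

Her cooling can be undone. A 225 °C inlet with a 20:1 split costs under 1%, and a much cooler one may collect deposits. The transfer line can return to 250–290 °C without detectable loss.

Next, she should rerun the standard in full scan and inspect m/z 113 from start to finish. A sharp, early 3-BITC peak points to the inlet and calls for more split or less inlet heat. A hump or raised baseline just before sulforaphane, with the 3-BITC spectrum, calls for a lower elution temperature. Once the hump is gone, percent degradation is 100 × 3-BITC area / (3-BITC area + sulforaphane area), and it should be below 1%.

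Finally, she should recalibrate over the sample range with an internal standard such as 2,6-dimethylphenyl isothiocyanate. Extracts below about 25 µg/mL need LC-MS/MS, and her report should say that glucoraphanin and protein-bound sulforaphane are excluded.

These settings are not fully validated, and the evidence for column loss is only qualitative. To learn what her original ramp cost, she can run one standard under both oven programs, comparing the hump and the response relative to the internal standard.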